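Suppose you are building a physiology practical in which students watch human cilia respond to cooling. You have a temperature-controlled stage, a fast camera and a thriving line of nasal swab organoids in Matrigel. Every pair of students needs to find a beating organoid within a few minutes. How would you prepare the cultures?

Start by asking where the cilia will go. In this gel they normally project into the middle of the sphere. A lung organoid has a chamber waiting for them, but a nasal organoid is usually packed with cells. Move it straight into differentiation medium, and your class may see hardly a flicker.

So you make room first. After ten days of growth, give four days of Advanced DMEM/F-12 with nothing except HEPES, GlutaMAX and penicillin/streptomycin, each at 1%. Change it halfway through. You should see cavities become larger and more common. Only then do you supply complete PneumaCult-ALI and 10 µM DAPT, renewed every other day. Six to ten days later, look along the cavity walls at 400×. Nearly every organoid may be beating.

I should warn you that this advice comes from one group's unquantified observations, and other groups have had mixed success. Rehearse before term with and without those four days, and count the still organoids as well as the moving ones.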